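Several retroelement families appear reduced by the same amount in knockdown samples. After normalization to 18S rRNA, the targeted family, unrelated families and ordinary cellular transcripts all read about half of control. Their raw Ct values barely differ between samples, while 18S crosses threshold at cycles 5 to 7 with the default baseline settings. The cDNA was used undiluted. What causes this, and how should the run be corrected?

The apparent reduction is almost certainly an 18S normalization artifact. With target Cts unchanged, an 18S reading just one cycle earlier in the knockdowns makes everything appear halved.

Undiluted cDNA contains so much 18S template that amplification begins inside the baseline window, often cycles 3 to 15. The software subtracts real signal as background, distorting the curves and their Cts. Inspect the raw traces, end the baseline about two cycles before the first rise, and apply one 18S threshold across samples. If the difference disappears, that confirms the cause, although Cts this early often leave too few baseline cycles for reliable reanalysis.

For reportable numbers, rerun 18S at 1:1,000 to 1:10,000, aiming for a Ct of roughly 15 to 20. Run targets at 1:5 or 1:10 where abundance allows, keeping each assay's dilution constant across samples. Check for 90 to 110% efficiency with a dilution series, and include no-template and no-RT controls. Better still, normalize to two or three validated mRNAs, such as TBP, HPRT1 and PPIA, especially if the 18S difference survives dilution.

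The targeted family's raw Ct also barely moved, so knockdown remains unproven. If its no-RT signal is within about five cycles of the sample, repeat the DNase treatment, since genomic copies can mask depletion. Otherwise, check delivery and whether the primers detect the targeted loci.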